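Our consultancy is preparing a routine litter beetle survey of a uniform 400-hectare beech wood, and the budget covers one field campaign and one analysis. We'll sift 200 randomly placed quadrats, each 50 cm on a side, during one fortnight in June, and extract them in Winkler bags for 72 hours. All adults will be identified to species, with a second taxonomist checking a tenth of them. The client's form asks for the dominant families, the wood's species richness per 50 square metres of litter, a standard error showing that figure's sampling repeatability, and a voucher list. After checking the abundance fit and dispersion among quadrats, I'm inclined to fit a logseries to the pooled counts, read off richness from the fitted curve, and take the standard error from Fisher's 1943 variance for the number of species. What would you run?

Your 200 quadrats add up to exactly 50 square metres, so the requested richness needs no extrapolation. A logseries fitted to the total individuals and species will return your observed species count at that area, and its real job is to supply the standard error.

Fisher's variance might look suspiciously small, since it approaches alpha times the natural logarithm of two in large samples. However, it describes repeated sampling of the same community, where common species turn up every time and only scarce ones come and go. That is the repeatability your client wants. The larger logseries variance also lets the community's abundances be drawn afresh, which answers a different question. An ordinary quadrat bootstrap would be no improvement, because it can lose recorded species but never gain missed ones, and so tends to understate the variation.

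Clumping is the more credible risk, as Fisher's calculation treats individuals as independent captures. Yet a heap of one common species barely affects richness, and 200 random positions across a uniform wood should limit the problem. Your planned checks should expose a poor fit or strong aggregation among the scarce species, so I see no reason to assume either in advance.

Some beetles will stay in the sieve residue, die in the litter or fail to leave it within 72 hours, while larvae go uncounted. A repeat survey would have similar losses, so these define the figure as June adults recovered by this method without undermining its repeatability. Splitting or lumping rare species could shift the total, but the second taxonomist provides a proportionate check.

I would run what you propose, including the fit and dispersion checks. Report the richness for 50 square metres with the square root of Fisher's variance as its sampling standard error, alongside the dominant families and voucher list.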